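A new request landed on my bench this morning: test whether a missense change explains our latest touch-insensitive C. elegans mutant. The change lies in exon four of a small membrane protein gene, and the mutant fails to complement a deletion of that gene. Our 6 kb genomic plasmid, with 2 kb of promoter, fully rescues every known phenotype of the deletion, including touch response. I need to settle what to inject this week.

Is the plasmid enough DNA? I would doubt it if the causal variant were noncoding and outside the gene, or if a compact transgene corrected only some phenotypes. In those cases essential elements might lie far away on either side, and I would start with overlapping fosmids and trim later.

Here the change is in an exon, and this very plasmid already restores everything the deletion loses. It evidently carries enough regulatory DNA for the behavior I am scoring. A larger span would only add work and extra genes, so I will do the ordinary short-fragment rescue.

I will inject the plasmid into the new mutant with a fluorescent marker, and make marker-only controls. I will score at least three independent lines per mixture, blind, in at least three touch assays each. To test the substitution itself, I will introduce it into the same plasmid and compare both versions in the deletion strain. If only the wild-type version restores touch sensitivity, that supports the missense change as the cause.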